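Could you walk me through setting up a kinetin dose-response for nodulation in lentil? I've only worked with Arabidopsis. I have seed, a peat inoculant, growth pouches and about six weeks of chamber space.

I'd use 0, 0.01, 0.1, 1 and 10 µM kinetin, with eight inoculated and four uninoculated pouches per dose. The uninoculated ones matter because cytokinins can induce bacteria-free pseudonodules. Dissolve kinetin in a little dilute NaOH and match the solvent throughout.

Sterilise seed in 1% hypochlorite for five minutes, rinse well and germinate for three days. Transfer two seedlings per pouch and add peat slurry, checking that it covers lentil. Start kinetin then, in nitrogen-free solution at pH 6.5, renewed twice weekly.

Grow at 20 to 22 °C with 16-hour days, randomised, with roots shaded and wicks moist.

At four weeks, record nodules, root length and shoot dry weight, treating each pouch as one replicate. Section a few nodules per dose to confirm infection, since colour can mislead.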